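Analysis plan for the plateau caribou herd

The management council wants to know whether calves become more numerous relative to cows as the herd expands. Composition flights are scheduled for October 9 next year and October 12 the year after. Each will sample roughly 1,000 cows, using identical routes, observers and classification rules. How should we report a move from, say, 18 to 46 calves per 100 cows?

Such a result would be reported as an increase, using the ratios as observed.

Partial counts made weeks apart in the calendar need more care. Among Newfoundland woodland caribou in a growth phase, a month's autumn delay goes with about 10 additional calves per 100 cows on average, although the effect is small or absent in the later decline. With a gap that long, we would estimate a date slope from past surveys and carry both confidence limits into the comparison.

October 9 and October 12 are only three days apart. Should the Newfoundland rate apply on the plateau, it would supply about one calf per 100 cows out of the supposed 28. Even twice that rate would leave the conclusion intact.

We will therefore compute each ratio as 100 × calves ÷ cows and obtain a 95% interval for the difference by resampling observed groups within each year. With a difference of this size and an interval well clear of zero, the council will receive the unadjusted figures and a statement that the ratio rose.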